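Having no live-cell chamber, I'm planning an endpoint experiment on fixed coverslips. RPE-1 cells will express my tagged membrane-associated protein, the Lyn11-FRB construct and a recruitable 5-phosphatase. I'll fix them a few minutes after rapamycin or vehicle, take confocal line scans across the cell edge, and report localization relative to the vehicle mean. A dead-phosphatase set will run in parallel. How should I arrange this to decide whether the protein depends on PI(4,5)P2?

Add untreated coverslips carrying your protein alone, and compare them with protein plus Lyn11-FRB. Match expression and total DNA, and fix them together. From mean edge intensity M and cytosolic intensity C, calculate L = 100 × M/(M + C), without dividing by the vehicle mean. A free-EGFP coverslip supplies the floor.

Every group you listed contains the anchor, so none can expose its own effect. It reduces membrane localization of at least one peripheral protein in COS-7 cells, and these coverslips will show whether that extends to your system. A reduced starting level leaves less room to detect release.

With L unaffected and well clear of the floor, your endpoint tests retention over minutes. Verify depletion with a PI(4,5)P2 reporter on separate coverslips, because reporters can themselves lower localization.

With L reduced, a lack of response settles nothing. In that case, leave out the anchor, fix after 14 hours of constitutively active 5-phosphatase IV expression, and make your call against inactive-enzyme and protein-only coverslips.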